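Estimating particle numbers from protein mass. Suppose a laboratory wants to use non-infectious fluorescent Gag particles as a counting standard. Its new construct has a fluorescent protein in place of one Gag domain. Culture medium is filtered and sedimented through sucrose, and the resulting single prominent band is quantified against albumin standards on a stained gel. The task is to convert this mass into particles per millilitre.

The arithmetic is to divide the mass concentration by the mass of one Gag molecule, and then by the number of molecules per particle. It returns an answer even if the tube contains no particles. Gag that cannot build a shell may nevertheless leave cells and sediment, probably as aggregates attached to vesicles, and a clean band does not distinguish this material from the intended product.

The existence of particles must therefore be established first. Express the new construct, full-length Gag and empty vector in parallel, on separate occasions. Fix the cells after about two days and examine thin sections by electron microscopy. The full-length control should display dense spheres some 100 nm in diameter. Comparable buds and free spheres from the new construct justify proceeding to an approximate count.

If only extended dense patches line the membrane, examine the sediment as well. Should it also lack shells, report the mass of pelletable Gag and give no particle number. This failure is sparsely documented, so its likelihood cannot be predicted and each redesigned construct needs its own inspection.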